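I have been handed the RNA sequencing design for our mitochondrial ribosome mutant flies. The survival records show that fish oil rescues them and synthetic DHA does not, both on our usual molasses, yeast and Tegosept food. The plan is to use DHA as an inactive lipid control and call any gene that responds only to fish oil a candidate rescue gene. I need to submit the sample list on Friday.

I cannot call DHA inactive yet. Tegosept can stress mitochondria, and any toxicity from the synthetic preparation might combine with it to cancel rescue. I could end up discarding the very genes we want.

Before sequencing, I will rear mutants and healthy flies on DHA, fish oil and no supplement, each with and without Tegosept, using replicate vials and unchanged doses. The precedent is just one mutant, so I need our own counts. If DHA beats the unsupplemented group on Tegosept-free food, it cannot be my inactive control.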